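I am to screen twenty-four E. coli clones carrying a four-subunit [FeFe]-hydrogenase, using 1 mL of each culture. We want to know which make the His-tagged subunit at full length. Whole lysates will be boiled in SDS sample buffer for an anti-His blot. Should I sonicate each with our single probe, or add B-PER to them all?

I would be picking an extraction for convenience and judging it by the protein recovered. That can mislead, since a polypeptide may survive handling that ruins its function. With a hydrogenase like this, detergent lysis can leave purifiable material that is almost inactive, for reasons unknown.

To mislead me, though, that loss must affect something I measure. My question concerns chain length, and boiling in SDS will unfold every sample anyway. Subunits from active and inactive enzyme will run to the same position.

B-PER it is, since I can treat all twenty-four together. I'll lyse equal amounts of cells, boil the lysates in sample buffer and blot them beside size markers.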